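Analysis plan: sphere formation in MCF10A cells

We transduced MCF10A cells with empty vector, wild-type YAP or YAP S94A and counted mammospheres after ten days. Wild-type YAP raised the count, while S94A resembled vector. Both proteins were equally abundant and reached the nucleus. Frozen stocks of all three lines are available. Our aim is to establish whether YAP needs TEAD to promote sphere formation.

The usual analysis would read the inactive mutant as proof of a TEAD requirement, but S94A also weakens YAP's association with serum response factor (SRF). It can abolish a sphere response that removing TEAD would increase.

Our primary test will therefore be TEAD depletion in cells expressing wild-type YAP. We will measure the TEAD paralogs and target all expressed ones together, giving vector and YAP cells either control or TEAD shRNA. CYR61 and ANKRD1 must fall before we interpret any counts.

We will report raw counts, to expose baseline shifts, alongside this ratio:

R = (YAP − vector with TEAD shRNA) / (YAP − vector with control shRNA).

In healthy cultures, R near zero will support a requirement. Values near or above one will argue against it, although residual TEAD could still contribute. Intermediate values will suggest partial dependence or incomplete knockdown. Restoring shRNA-resistant TEAD will check specificity.

Because evidence for the SRF route is limited, we will test it with a parallel SRF shRNA arm. The S94A counts will support only a requirement for the mutated region.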